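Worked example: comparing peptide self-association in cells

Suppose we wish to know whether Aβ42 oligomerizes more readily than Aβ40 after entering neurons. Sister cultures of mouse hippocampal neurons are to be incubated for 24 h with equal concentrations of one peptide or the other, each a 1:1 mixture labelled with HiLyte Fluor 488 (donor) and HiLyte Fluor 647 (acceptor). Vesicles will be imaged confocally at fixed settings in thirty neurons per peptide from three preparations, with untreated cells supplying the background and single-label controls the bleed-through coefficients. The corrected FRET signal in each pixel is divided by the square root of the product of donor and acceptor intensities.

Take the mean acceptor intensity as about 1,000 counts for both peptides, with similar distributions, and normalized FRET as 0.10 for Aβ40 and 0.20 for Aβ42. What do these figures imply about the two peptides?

The figures indicate that Aβ42 self-associates more readily than Aβ40 in these neurons' vesicles, provided the difference is consistent across the three preparations.

FRET requires donor and acceptor to lie within roughly 10 nm, so a higher normalized signal means that more labelled peptides are close together, or that they are packed more tightly. Could Aβ42 simply have been taken up in greater amounts? That would matter, because concentration promotes both assembly and chance proximity, and normalization does not remove those effects. However, directly excited acceptor fluorescence tracks the amount of peptide present, and it is about 1,000 counts for both, with similar distributions, using the same dye, labelling ratio and settings. The peptides are therefore being compared at similar vesicular loads, and unequal uptake does not explain the gap.

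The ratio of 0.20 to 0.10 gives Aβ42 twice the normalized FRET. Since this index depends on oligomer size and geometry as well as abundance, it supports greater oligomerization of Aβ42 without implying exactly twice as many oligomers.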